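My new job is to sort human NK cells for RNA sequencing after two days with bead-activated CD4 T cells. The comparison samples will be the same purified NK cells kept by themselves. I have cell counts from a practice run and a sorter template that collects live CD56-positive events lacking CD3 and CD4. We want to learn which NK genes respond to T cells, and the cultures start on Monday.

Whatever I send to waste can never be sequenced, so the sort gate matters most. NK cells can take CD3 from activated T cells they touch, and may also become CD4-dim. This template could discard anywhere from a few percent to two-fifths of them on CD3 alone, probably including the responders we care about.

I need to mark them while they are still separate. After checking purity, I will give the NK cells 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and divide that batch between both arms. Unlabelled NK cells will control for dye effects.

On sorting day I will loosen conjugates with EDTA and pipetting, then collect live CFSE-positive singlets, confirming CD56 and accepting CD3-positive and CD4-dim events. An attached T cell would contaminate the RNA, so I must reject wide pulses with full T cell staining. A T-only sample should leave my collection gate almost empty.

The effect on gene expression is only an inference. Collecting the labelled CD3-positive and CD3-negative cells separately from a spare well would let me test it.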